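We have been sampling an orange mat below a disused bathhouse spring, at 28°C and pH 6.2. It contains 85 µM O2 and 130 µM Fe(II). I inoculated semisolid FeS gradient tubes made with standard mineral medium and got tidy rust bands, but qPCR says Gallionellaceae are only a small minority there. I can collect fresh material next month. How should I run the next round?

Change where the cells grow. Your bands probably receive a third or less of the spring's oxygen and only a few micromolar Fe(II), while the agarose may feed heterotrophs. Simply switching to liquid lets cells and oxides fall onto the FeS, where oxygen is almost absent, so build a ledge to catch them.

In a 10 mL tube, let 1.5 mL of sterile 0.5% agarose medium set for 30 minutes. Combine equal volumes of FeS suspension and medium, add 1.3% agarose and autoclave. With the tube tilted 45°, solidify 0.6 mL on one side, keeping some base uncovered. Overlay with 4 mL of agarose-free medium. Keep air above it, because oxygen declines with depth.

Also reformulate your medium around the spring's Na, K, Mg, Ca, pH and alkalinity, retaining ammonium, phosphate, vitamins and trace metals.

Before your trip, monitor sterile tubes for two weeks, aiming for 85 µM O2 and 130 µM Fe(II) at the ledge. Try another plug size or liquid depth if they miss. Then add 100 µL of mat diluted 10^-4 to 10^-6, incubate in darkness at 28°C for 14 days, and repeat your qPCR on the ledge deposits.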